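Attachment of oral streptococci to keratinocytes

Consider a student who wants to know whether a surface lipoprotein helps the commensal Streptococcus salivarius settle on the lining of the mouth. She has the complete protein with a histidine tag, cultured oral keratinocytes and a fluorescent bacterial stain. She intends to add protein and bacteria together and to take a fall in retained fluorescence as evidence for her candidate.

Her reasoning assumes that the added protein only covers sites on the keratinocytes. If it also sticks to streptococci, it could fasten extra bacteria to the monolayer. The oligopeptide-binding protein Lp_0018 does exactly this with Lactobacillus plantarum and carcinoma cells, where 10 µg/ml multiplies adhesion by roughly ten to thirty. In an oral system, this is something to check at the outset.

She should first incubate the protein with each partner separately and detect its tag by flow cytometry. Faint bacterial binding counts, since a weak binder can double adhesion. She should also examine the suspension under a microscope, for if the protein clumps bacteria, that could raise the reading too. A pilot adhesion assay against albumin completes the screening. A protein that neither binds streptococci nor increases their attachment can be used whole.

Otherwise she needs a fragment that binds keratinocytes alone. In Lp_0018, removing the N-terminal region leaves a substrate-binding domain that no longer binds bacteria or enhances adhesion. Her protein may need a different cut, and if a predicted structure shows distinct domains, their junction is a reasonable first attempt. She must repeat both binding tests and adjust the ends until the fragment passes.

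The assay then has three arms: fragment, complete protein and albumin, all at 10 µg/ml. Each is added with stained bacteria at an OD600 near 0.5. After one hour, she washes three times in phosphate-buffered saline and measures what remains.

Even a suitable competitor can have a modest effect. The lactobacillus fragment lowers adhesion by about a quarter to two thirds on most carcinoma lines and can leave a line unaffected. A flat result therefore calls for more fragment or a second keratinocyte line. A decrease would favor her candidate, although if other adhesins use the same host sites, the fragment could be excluding them as well. She should follow any decrease with deletion and complementation before assigning the protein its role.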